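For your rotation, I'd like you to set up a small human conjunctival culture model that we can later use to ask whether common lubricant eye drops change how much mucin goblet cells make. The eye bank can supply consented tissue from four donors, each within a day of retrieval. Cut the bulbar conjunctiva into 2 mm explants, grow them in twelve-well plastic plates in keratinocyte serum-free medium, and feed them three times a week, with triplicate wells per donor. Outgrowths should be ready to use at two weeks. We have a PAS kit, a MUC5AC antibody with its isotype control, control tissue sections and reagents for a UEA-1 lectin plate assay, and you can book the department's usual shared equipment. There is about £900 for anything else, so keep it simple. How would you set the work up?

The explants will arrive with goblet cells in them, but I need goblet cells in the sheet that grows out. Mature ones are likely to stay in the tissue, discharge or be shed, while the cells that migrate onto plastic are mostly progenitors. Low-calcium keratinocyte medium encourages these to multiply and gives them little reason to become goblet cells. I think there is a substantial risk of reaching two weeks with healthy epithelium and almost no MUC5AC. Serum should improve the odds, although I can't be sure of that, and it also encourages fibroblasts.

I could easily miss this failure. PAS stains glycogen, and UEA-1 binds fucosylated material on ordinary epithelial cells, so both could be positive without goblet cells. The MUC5AC antibody is more specific, but would a cell that had stopped making mucin still stain? Goblet cells store their product, so they might both stain and secrete using mucin made in the donor. Logic only raises that possibility. There is experimental evidence, though limited, that, on plastic in this medium, MUC5AC mRNA tends to collapse within about a week while positive cells and some secretion persist. Comparing transcript with fresh tissue would reveal it.

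I'll therefore spend the money on RT-qPCR, freezing each donor's epithelium on arrival and harvesting sister outgrowths, without their explants, on days seven and fourteen. The first donor will be split between the proposed medium and a serum-containing one, with MUC5AC normalised to several stable reference genes. Staining and lectin measurements of lysate and supernatant will be supporting evidence. I expect the serum-free cultures to fail, and we should test drops only if a medium retains substantial transcript that holds steady through the second week across donors.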